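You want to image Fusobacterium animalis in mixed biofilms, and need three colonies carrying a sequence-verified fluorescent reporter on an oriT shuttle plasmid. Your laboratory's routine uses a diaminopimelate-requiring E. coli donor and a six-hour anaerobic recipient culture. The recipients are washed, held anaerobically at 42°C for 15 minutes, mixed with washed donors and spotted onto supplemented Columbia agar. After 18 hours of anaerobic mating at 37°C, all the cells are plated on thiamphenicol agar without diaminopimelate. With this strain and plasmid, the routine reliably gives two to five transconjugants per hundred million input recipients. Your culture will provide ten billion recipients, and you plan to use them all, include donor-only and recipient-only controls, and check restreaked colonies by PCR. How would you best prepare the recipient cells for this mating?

Ten billion recipients at two to five transconjugants per hundred million should give me about 200 to 500 colonies. I need three. Even if this mating performed ten times worse than the low end of the usual range, I would expect about twenty, so any change to the preparation has to offer something more useful than extra colonies.

Does that frequency apply to my experiment? Restriction barriers differ greatly among Fusobacterium strains and depend on the sequence of the incoming DNA, so a figure borrowed from another isolate or vector would deserve little trust. This one comes from the same strain and plasmid, and it is reliable. It already includes whatever losses occur during washing, warming and mating. I do not know whether the 42°C step helps by weakening restriction, or whether it helps at all, but I do not need to know that to use it. A hotter or longer treatment could kill recipients, and a different culture age would take me outside the conditions for which I have a yield.

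The number of cells could matter if I packed them into a larger tube that warmed slowly or a thicker spot with too few donors. That is ordinary handling, addressed by keeping the usual volumes and proportions, and my margin would absorb a considerable loss. False colonies are a small concern too. The donor cannot grow without diaminopimelate, the two single-parent controls will reveal breakthrough growth, and restreaking before PCR removes leftover donor DNA. Some true transconjugants might carry a damaged reporter, but with hundreds available, I can simply sequence a few more than three.

I will therefore prepare the recipients exactly as the laboratory always does, growing them anaerobically for six hours, washing them and holding them anaerobically at 42°C for 15 minutes before mixing. I will divide the culture into portions of the usual size if necessary. The exact count may differ from my estimate, but I am very confident of getting three good colonies.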